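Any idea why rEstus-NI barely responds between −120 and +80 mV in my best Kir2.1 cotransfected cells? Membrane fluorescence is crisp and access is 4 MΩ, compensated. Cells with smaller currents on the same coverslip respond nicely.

Most likely Kir2.1 is suppressing the sensor itself, probably by packing against its voltage-sensing domain. This needs no ion flow, and strong expression can flatten the rEstus-NI response despite crisp membrane fluorescence.

Rule out clamp error too. Even 4 MΩ compensated by 70% leaves 1.2 MΩ, which loses 24 mV at 20 nA. However, Kir2.1 passes little current at positive voltages, so that should mainly flatten the negative end. Look at the current at +80 mV and at where the response disappears.

- If the inward current is huge and only the negative end is flat, series resistance error fits. Replot fluorescence against command voltage minus current times residual resistance, and check that the amplifier isn't clipping. Use three to five times less Kir2.1 DNA, and about 5 mM bath potassium if yours is higher.
- If the current is also large at +80 mV, suspect leak or coupled or fused cells, especially with large or slow capacitive transients. Patch small, isolated cells.
- If the current is small at +80 mV and fluorescence still barely changes, suppression fits. Shorten the exposure to exclude camera saturation, since these cells probably express the most sensor too.

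The quickest test is to repeat the steps in the same cell with 0.5 to 1 mM barium in a sulfate-free bath. If the current collapses and the optical response returns, Kir conductance was defeating the clamp. If the response stays flat, confirm suppression with nonconducting Kir2.1-V302M, which should also reduce it.

To characterize the sensor, leave Kir2.1 out. If you need hyperpolarization, try Kir2.2, or keep Kir2.1 and use the largely resistant rEstus-NI-A79W, calibrating at matching channel expression.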